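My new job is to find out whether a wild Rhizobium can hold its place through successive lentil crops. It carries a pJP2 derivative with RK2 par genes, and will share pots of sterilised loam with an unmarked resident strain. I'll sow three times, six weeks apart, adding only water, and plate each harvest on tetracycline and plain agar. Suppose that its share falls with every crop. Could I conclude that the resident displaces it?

I'd be following an optional piece of DNA through round after round of multiplication. Any lineage that gets rid of such baggage passes that freedom on, and may gain ground. I remember that HIV reporter copies become rarer in dividing T cells, probably as cells expressing the virus fall behind, so late samples understate how much went in.

My resistant counts could similarly understate how much of the isolate is there. Its plasmid-free offspring would pass for residents, and I might recommend yearly reinoculation with a strain that never left. Agreement between pots wouldn't distinguish the explanations.

I can't rely on par, because about a quarter of wild isolates tested lose these vectors readily. Nor can I assume that mine does. I'll run the marked isolate alone through the same three crops, plate without antibiotic at each harvest, and patch at least 100 colonies onto tetracycline. If sensitive ones turn up, I'll type the sensitive colonies from mixed pots by strain-specific PCR. I'll report displacement only if the isolate's share still falls with its unmarked cells included.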